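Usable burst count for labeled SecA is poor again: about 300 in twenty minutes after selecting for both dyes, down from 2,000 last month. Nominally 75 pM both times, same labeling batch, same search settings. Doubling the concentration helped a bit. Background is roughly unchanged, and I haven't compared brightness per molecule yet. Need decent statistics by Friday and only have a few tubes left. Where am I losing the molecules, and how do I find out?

My best bet is that SecA is sticking to the tubes and coverslip. Dilute just before measuring, using low-binding tubes, 0.1 mg/mL BSA and BSA-coated or PEG-coated glass.

Before thawing more, compare both datasets. A burst rate that falls during the run suggests adsorption, although tube losses happen before recording. Dimmer bursts suggest misalignment or low laser power, so check with doubly labeled DNA and adjust the collar and pinhole. More donor-only bursts suggest acceptor damage, so try a fresh aliquot with 1 mM Trolox. If the dyes are on separate protomers, suspect dimer dissociation and lower the salt.

If counts stay low, spin the stock to remove aggregates, raise the concentration until you get two or three bursts per second, and pool fresh twenty-minute runs.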